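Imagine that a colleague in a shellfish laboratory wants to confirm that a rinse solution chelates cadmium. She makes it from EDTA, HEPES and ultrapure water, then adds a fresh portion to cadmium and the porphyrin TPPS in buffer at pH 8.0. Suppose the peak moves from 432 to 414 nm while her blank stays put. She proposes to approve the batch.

Taking cadmium away from Cd–TPPS converts its 432 nm band into the free dye's band at 414 nm. That readout can mislead with protein samples, which can shift the maximum and may hide released dye. For those, 0.1% SDS and an interference check are the first things to try. Her solution contains only EDTA, buffer and water, so there is no protein to disturb the spectrum, and detergent-free reagent is the right choice. The steady blank shows that the change came from her sample. She should approve the batch.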